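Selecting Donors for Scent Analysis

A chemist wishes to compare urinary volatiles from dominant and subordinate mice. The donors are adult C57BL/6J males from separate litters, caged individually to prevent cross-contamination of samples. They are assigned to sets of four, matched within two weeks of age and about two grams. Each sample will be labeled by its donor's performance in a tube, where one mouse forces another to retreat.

A tube contest appears to reveal an existing relationship much better than it creates one. Among separately housed strangers, a week of contests is therefore likely to leave ranks unsettled and sample labels unreliable.

The donors need territorial experience first. Under dim red light, place each male in every other male's home cage, with the resident present, for 30 to 60 minutes. A set of n animals requires n(n−1) encounters, so four need twelve, spread over about six days.

Record the time spent fleeing, avoiding, curling up and fending upright. For opponents with durations A and B, a high A/(A+B) predicts low rank for the first. Attacks and small weight differences are poor guides.

Follow with at least seven daily tube tournaments, each comprising two round robins in opposite orders. Collect urine only after four round robins with identical ranks, remembering that the bottom position may be less steady than the top. Because findings vary among laboratories, confirm locally that winners repeat more often than in simulated random contests.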